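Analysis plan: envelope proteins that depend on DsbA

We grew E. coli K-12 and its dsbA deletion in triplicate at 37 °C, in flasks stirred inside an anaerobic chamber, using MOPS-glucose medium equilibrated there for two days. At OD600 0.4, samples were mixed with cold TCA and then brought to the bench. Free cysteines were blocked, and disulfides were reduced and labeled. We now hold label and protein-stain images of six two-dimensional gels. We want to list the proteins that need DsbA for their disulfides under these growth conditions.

The cells grew in an anaerobic chamber and were acidified before they left it. That matters because, in aerated cultures, some periplasmic proteins gain disulfides without DsbA, probably through air oxidation, and so look nearly normal in the mutant. Such experiments need an additional pair of cultures in filled, sealed tubes. Here oxygen was already excluded during growth, and acid suppressed thiol reactions before the samples met air. No further cultures are needed, and we will make the standard comparison.

1. We will match spots across all six gels and measure label and stain for each, subtracting local background.

2. We will scale both signals to several abundant cytoplasmic proteins that DsbA does not affect, namely EF-Tu, GapA, AhpC and GroEL. Total label is unsuitable because DsbA substrates contribute much of it.

3. We will divide each spot's normalized label by its normalized stain, so that a change in abundance is not read as a change in oxidation.

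4. We will divide the wild-type ratio by the mutant ratio for each replicate pair. Spots that reproducibly reach 1.5 or more will become candidates.

5. We will confirm that OmpA, a known substrate, is well labeled in the wild type and loses most of that label in the deletion strain.

6. We will separately record spots that fade or vanish from the mutant's stain image, since proteins lacking their disulfides may be degraded.

7. We will identify the candidates and check each for envelope localization and conserved cysteine pairs.

The report will give each candidate's fold difference and its spread across replicates. Its conclusions will apply to anaerobic growth, as the question requires, and will make no claim about which proteins need DsbA in air.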